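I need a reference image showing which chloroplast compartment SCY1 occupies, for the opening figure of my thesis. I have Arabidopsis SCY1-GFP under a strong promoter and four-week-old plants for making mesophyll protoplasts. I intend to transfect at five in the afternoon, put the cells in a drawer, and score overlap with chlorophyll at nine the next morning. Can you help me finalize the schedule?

Replace the night in the drawer. In darkness, overexpressed SCY1-GFP is imported but stalls in the stroma, so your figure would show the wrong compartment. Illumination takes its overlap with chlorophyll from essentially none to nearly complete, though why is unsettled.

Incubate the transfected cells in 1 ml of W5 for 12 hours under growth chamber lights, during the donor plants' day. To run this overnight, raise donors on a reversed cycle of 12 hours dark and 12 hours light. Unmix GFP from chlorophyll, and make your figure from the illuminated cells.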